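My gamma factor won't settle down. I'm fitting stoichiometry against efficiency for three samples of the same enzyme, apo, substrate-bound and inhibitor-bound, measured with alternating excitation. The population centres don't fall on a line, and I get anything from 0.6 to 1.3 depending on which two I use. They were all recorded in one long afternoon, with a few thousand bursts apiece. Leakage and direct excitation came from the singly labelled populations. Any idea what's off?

Most likely your three samples don't share one gamma. Ligand binding can change a dye's environment and quantum yield, whereas the fit assumes that only distance changes. Compare donor-only and acceptor-only lifetimes, or brightness, across the samples. If they differ, use a separate gamma for each state, scaled by the acceptor-to-donor quantum yield ratio.

Next, the efficiencies may be too close together. With a spread of only 0.1 to 0.2, a stoichiometry error of 0.01 can shift gamma by tens of percent. Bootstrap the centres to see whether that explains your range. If so, add a construct with very different FRET.

Drift is the third candidate, since a changing laser power ratio or overlap moves stoichiometry. Plot it against time within each file, then run apo, both ligands and apo again in quick succession. An offset that follows the ligand implicates the dyes, while one that follows the clock implicates the instrument.

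Also make sure you are fitting 1/S against E, with each file's own background subtracted, because S itself is not generally linear. For intercept a and slope b, gamma is (a − 1)/(a + b − 1).

As a fallback, measure gamma on low- and high-FRET DNA carrying your dyes in the same session, then adjust it using their lifetimes on the enzyme.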